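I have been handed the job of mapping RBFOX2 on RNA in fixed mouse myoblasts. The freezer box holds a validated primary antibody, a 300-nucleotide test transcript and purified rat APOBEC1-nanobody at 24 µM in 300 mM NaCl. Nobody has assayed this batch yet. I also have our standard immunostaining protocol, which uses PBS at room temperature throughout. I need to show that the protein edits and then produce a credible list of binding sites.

I should run the editing at about 20 mM NaCl and 37 °C, and use cold PBS only while I want the enzyme off. Following the staining protocol throughout would inhibit it twice over, since either 75 mM salt or a drop to 25 °C can leave Sanger traces blank. Those limits come from one fusion, and other groups' results are mixed, so I will check mine first.

1. I need to count the salt, using stock concentration × added volume / reaction volume. Adding 2 µL of protein to a 40 µL reaction gives 1.2 µM enzyme and 15 mM NaCl. If my RNA and RNase inhibitor bring any more, I will count that before topping up to 20 mM.
2. I will include 20 mM Tris pH 7.5, 5 mM DTT, RNase inhibitor and 0.1 µM transcript, and incubate for 16 hours at 37 °C. Parallel tubes will have 50, 75 or 150 mM NaCl, and one will have no enzyme.
3. After RT-PCR, I will calculate T/(C+T) from sense-strand peaks, especially at unpaired cytosines after A or U. I should be pleased with about 25%, and I cannot trust anything below 5–10%. If everything is blank, I will recheck salt and temperature before blaming protein or primers.
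4. Once the cells carry primary antibody, I will bind the fusion and wash away the excess in PBS on ice. This keeps it from editing before it is in place. I will titrate around 1 µg/mL, because too much and too little both cost specificity.
5. To switch it back on, I will rinse twice in cold low-salt buffer and leave the cells in that buffer overnight at 37 °C.
6. Background will still be substantial. I will keep clusters common to three replicates, subtract those in buffer-only controls, and confirm RBFOX2 motif enrichment against cells given no primary antibody.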